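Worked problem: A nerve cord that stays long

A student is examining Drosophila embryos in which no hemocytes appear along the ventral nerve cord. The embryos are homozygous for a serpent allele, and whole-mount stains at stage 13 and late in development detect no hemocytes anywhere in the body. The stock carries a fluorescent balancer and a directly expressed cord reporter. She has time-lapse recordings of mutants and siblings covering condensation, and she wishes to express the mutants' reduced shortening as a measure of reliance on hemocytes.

Compare the mutants directly with their siblings, using the recordings already made. This comparison becomes misleading when a cord lacks hemocytes because their migration has been blocked. Cells held in the head continue to release collagen IV, and the embryo suffers gut herniation, cord deformation and a more severe arrest than loss of the cells would cause. The student's stains show that her embryos have no hemocytes at all, so that source of error is absent.

Proceed as follows.

1. Assign genotypes from the balancer fluorescence, and align the recordings at the start of stage 15. Use landmarks other than cord length to judge age, since length is the outcome being measured.

2. Inspect each recording from beginning to end for a protruding gut or a bent or broken cord, as in any condensation assay. Give the frequency for each genotype, and evaluate affected specimens on their own.

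3. Mark the posterior tip and measure the cord at intervals of a few minutes. Normal embryos spend about three hours retracting rapidly toward the head, followed by about nine hours contracting slowly and symmetrically. Compare the genotypes over equivalent windows for each phase.

4. Compute each embryo's fractional shortening, S = (initial length − final length)/initial length, and average within genotypes.

5. Report 1 − S(mutant)/S(sibling), together with the number of embryos and the variation among them. A value of zero means that shortening is unaffected, whereas a value of one means that it is abolished.

The result can be read in the usual way, as the proportion of normal shortening lost in embryos without hemocytes. The stains should accompany it, because they establish that the cells were missing before condensation began. It should not be described as the contribution of collagen IV alone, since hemocytes also perform other tasks, including the disposal of dead cells.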